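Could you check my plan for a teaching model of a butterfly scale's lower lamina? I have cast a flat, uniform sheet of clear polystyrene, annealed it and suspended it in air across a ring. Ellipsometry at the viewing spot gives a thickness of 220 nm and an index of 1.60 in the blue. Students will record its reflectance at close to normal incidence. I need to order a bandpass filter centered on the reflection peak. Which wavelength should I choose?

Order a filter centered near 470 nm, as the ordinary thin-film formula indicates. Maxima fall at λ = 2nd·cosθ/(m + ½), where n is index, d is thickness, θ is the internal angle and m is an integer. With cosθ = 1 and m = 1, you get 2 × 1.60 × 220/1.5, or 469 nm.

Real scales would need more care. Their peaks and troughs tend to lie 40–80 nm redward of values calculated from sectioned thickness and an index of 1.56, as if the lamina were 20–25 nm thicker. Tilt and metal coating do not account for this. Findings vary among labs, so anyone modeling real laminae should check and calibrate with paired sections and spectra.

Your sample, however, is uniform polystyrene whose thickness and index were determined optically at the viewing spot. Neither scale cuticle nor a sectioned thickness enters the calculation, and borrowing the butterfly correction would move your filter off the peak. Record one spectrum to confirm the position, then place the order.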